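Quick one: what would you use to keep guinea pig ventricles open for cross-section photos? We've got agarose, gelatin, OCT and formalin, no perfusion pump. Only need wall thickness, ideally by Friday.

I'd use 2 to 3% agarose, followed by formalin. It goes in with a hand syringe, sets quickly and supports the walls well enough to slice with a razor, so you can have photos the next day.

- Rinse the blood from the fresh heart, ideally with cold saline containing 50 to 100 mM KCl, since contracted walls read thicker.
- Dissolve the agarose in saline or PBS and cool it to about 45 °C. Warm the syringe and briefly warm the heart so it doesn't set halfway in.
- Fill both ventricles through the atria with a blunt needle or tubing. Stop at their natural contour, because the right side stretches easily.
- Clamp or tie the openings, chill in cold saline for 10 to 15 minutes, then fix overnight in at least ten volumes of formalin.
- Cut 2 to 3 mm slices square to the long axis and photograph from directly above, with a ruler level with the cut face.

Measure at the same midventricular level each time, leaving out the papillary muscles. If the hearts are already fixed, just slice them, as filling won't reopen them. Gelatin at about 10% gives you more working time but needs longer chilling, and OCT is only worthwhile if you also need cryosections.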